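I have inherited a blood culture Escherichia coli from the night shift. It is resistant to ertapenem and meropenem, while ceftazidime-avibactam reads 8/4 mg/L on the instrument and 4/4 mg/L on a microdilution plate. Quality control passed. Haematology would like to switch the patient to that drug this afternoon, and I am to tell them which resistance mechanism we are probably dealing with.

First I need a lateral flow assay or PCR covering NDM, VIM and IMP, before the switch. KPC, OXA-48-like enzymes, or ESBL or AmpC with porin loss are likelier, but a metallo-β-lactamase (MBL) remains possible. Either broth may contain too little zinc for an active MBL to raise the MIC, and passing controls would not show that. I cannot assume this is rare here, because its frequency depends on the collection.

A positive means phoning haematology to say that the susceptible result cannot be trusted. Whether such infections respond to the drug is unsettled.

A gene alone would not prove a zinc effect, since it might be defective. To check function, I will incubate 10 µg meropenem disks for four hours in broth suspensions of the isolate, with and without 5 mM EDTA, then leave them overnight on a susceptible E. coli lawn. Carbapenemase activity without EDTA, plus a zone at least 5 mm wider with it, indicates an MBL. An accompanying serine carbapenemase could mask that difference. If activity is absent, I will request sequencing.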